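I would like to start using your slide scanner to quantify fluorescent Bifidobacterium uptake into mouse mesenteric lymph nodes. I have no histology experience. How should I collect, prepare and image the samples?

I'd use fixed frozen sections, since paraffin processing can destroy fluorescence. Ask a histology core to cut your first batch. Bacteria can lodge on a node without entering it, so score uptake by location.

1. Collect nodes with capsule and adjacent tissue before opening the gut, including nonfluorescent-strain and undosed controls.
2. Fix in 4% paraformaldehyde for 4 hours at 4°C, protected from light.
3. Transfer to 30% sucrose overnight, then freeze in OCT compound.
4. Cut 10 µm sections every 100 µm onto charged slides.
5. Rinse, stain with DAPI, B220 (B cells) and CD3 (T cells), and mount in antifade.
6. Scan whole sections at 40x with z-stacks and fixed exposures, including an unused channel to identify autofluorescence.
7. Count bacteria per tissue area in QuPath for each mouse, separating B-cell and T-cell zones (entry) from capsule, subcapsular sinus and surrounding tissue.

Check a fixed bacterial smear first, because GFP and mCherry need oxygen to mature. If it's dim, use antibody staining or FISH. Also plate matched nodes anaerobically for viability. If colonies are sparse, image every section.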